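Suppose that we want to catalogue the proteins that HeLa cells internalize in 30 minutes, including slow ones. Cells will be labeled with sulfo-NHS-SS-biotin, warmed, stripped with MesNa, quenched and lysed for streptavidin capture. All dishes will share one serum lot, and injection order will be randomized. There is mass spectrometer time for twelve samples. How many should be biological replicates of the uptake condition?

Instrument drift is the usual concern, but randomized injections keep it from systematically favoring any group. More important is that a small pool is defined as whatever remains after a large one is removed. Even a slight failure of removal can then rival the quantity sought, and because it adds signal every time, replication cannot average it away.

Here the large pool is surface biotin, and the beads capture any that escapes MesNa along with the internalized label. If 2% survives, a protein with 2% uptake owes half its signal to the surface. Twelve uptake replicates could agree beautifully on proteins that hardly enter the cell.

This need not happen everywhere. HeLa residuals range from under 0.1% to about 2% between laboratories, and uptake varies too, so run a pilot before allocating samples. Stain fixed, permeabilized cells with fluorescent streptavidin for flow cytometry, taking unstripped cells as the total. Never-warmed, stripped cells give the residual, and warmed, stripped cells give uptake once that background is subtracted.

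If the residual matters for slow proteins, mask it after quenching with 25–50 µg/mL free streptavidin for 30 minutes on cold, intact cells. Confirm that internal staining is preserved, and wash five times before lysis. Then divide the twelve samples into six biological pairs, each with a warmed dish and an identically processed never-warmed one, and subtract the control's peak areas peptide by peptide.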